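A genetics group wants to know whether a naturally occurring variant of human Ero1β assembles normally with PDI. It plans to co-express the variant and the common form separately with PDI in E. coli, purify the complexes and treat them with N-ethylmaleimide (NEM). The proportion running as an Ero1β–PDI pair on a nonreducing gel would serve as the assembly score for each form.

**Question 1. What would the proposed score measure?**

It would give the least amount of complex that is disulfide-bonded. Ordinary Ero1β purifies with PDI at about 1:1, yet only roughly one complex in seven runs linked after NEM. Changing Cys400, the resolving cysteine that frees partners from PDI's a′ site, to alanine raises that to roughly nine in ten. The wild-type bond is probably lost during unfolding in SDS, although it could instead be a fleeting bond that the mutation preserves. In either case, a faint linked band is compatible with full assembly. Whether the variant behaves similarly has to be tested.

**Question 2. How should the group test it?**

For each Ero1β form, load equal amounts reduced and NEM-treated without reduction. The first lane estimates the partner ratio and the second estimates linkage. Where linkage explains the associated protein, the ordinary method is enough.

Where it falls far short, prepare complexes with each PDI resolving cysteine replaced separately, as C56A and C400A. Co-expressing ERp57 is a practical guard against misfolding. Incubate these beside the wild-type PDI complexes in 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer, and heat for 5 minutes at 95°C. Choose the mutant whose linked band matches the wild-type position. With ordinary Ero1β, only C400A does so.

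Without mutants, the first thing to try is acid quenching and then alkylation in denaturant. Its benefit here is still an open question, so run the usual preparation next to it.

**Question 3. Which result should decide whether assembly is impaired?**

The partner ratio addresses assembly, though it says nothing about covalency. A large rise with C400A implicates Cys400 without revealing how much wild-type complex is bonded. The group should list both beside the linkage with wild-type PDI, written as "at least" that value, and call assembly impaired if the variant reproducibly brings down less PDI.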